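How can deleting an important gene appear to do nothing? In one mouse line, the DNA inserted to permit later deletion of Atf4 already disrupts the gene's splicing. The supposedly normal controls lack the protein, leaving nothing for the deletion to remove.

A control can even outdo the treatment. The compound PIR3.5 is meant to be an inactive counterpart of the inhibitor IPA-3, but in some leukaemia lines it kills more cells, and nobody knows why. Both comparisons fail because the reference already shows the outcome of interest.

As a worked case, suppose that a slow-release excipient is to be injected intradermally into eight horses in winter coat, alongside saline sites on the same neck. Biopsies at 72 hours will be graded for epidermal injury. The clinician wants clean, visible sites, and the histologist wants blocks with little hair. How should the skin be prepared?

Meeting these requests means working on the control epidermis, and a baseline injured in advance obscures later injury. Preparation resembles the inserted DNA, an enabling step that can cause the defect itself. As with the toxic control compound, subtraction will not rescue the comparison, and an irritant excipient might be approved. Unlike the insertion, however, this step can be moved to the end.

Shaving and antiseptic scrubbing can leave equine epidermis microscopically ulcerated and inflamed for days, even once it appears normal, so shaving early is no solution. Clip gently, keep cleaning mild and identical at all sites, and shave immediately before biopsy. This sequence is untested, and scrubbing may contribute to the damage, so pilot it against untouched skin. Include prepared, uninjected sites in the study, score the epidermis separately and blind, and accept a negative result only if control epidermis is intact.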